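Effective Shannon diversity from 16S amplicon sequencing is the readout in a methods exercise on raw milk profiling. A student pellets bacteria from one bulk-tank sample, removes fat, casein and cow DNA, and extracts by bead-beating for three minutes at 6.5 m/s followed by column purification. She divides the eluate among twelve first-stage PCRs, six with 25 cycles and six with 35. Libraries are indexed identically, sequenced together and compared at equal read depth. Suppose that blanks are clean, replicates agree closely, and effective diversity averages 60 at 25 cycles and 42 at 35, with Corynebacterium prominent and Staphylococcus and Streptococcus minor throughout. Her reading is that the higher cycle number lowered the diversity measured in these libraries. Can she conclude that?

It depends on whether anything besides cycle number differs between the two sets of libraries, so it helps to follow the sample through. Removing fat and casein can also remove bacteria that associate with them, and cow DNA depletion can discard DNA from damaged bacterial cells. Bead-beating opens tough cells but also shears DNA from those that break early. Any of these could affect the balance of Corynebacterium, Staphylococcus and Streptococcus. However, they all happened before she divided one eluate, so both sets started with the same biases.

Could something shared act differently over ten extra cycles? Sheared templates can encourage chimeras, and the polymerase introduces errors as it copies. Those artifacts tend to add variants, whereas her diversity fell. Primers favor some templates, and residual milk inhibitors could alter amplification efficiency, but if extra cycles magnify those effects, that is still cycle number changing the measurement. Reagents can also supply bacterial DNA, which might inflate diversity, but the clean blanks argue against a contribution large enough to explain this gap.

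Raw milk can yield little template, so chance differences between aliquots deserve a thought. They would produce scatter within each set, though, and she has six closely agreeing reactions on each side of a 30% drop.

After the first PCR, the 35-cycle reactions may carry more product into indexing, but that too is a consequence of cycle number. The indexing procedure and sequencing run were shared, and read depth was equalized. Effective Shannon diversity also gives little weight to the rarest variants, so a few chance detections would not move it from 60 to 42.

That leaves the reach of her claim. These are technical replicates of one extract, so they do not establish the size of the effect in other milk samples, or that 60 is the true diversity of the tank. She claims neither. Her statement concerns measured diversity in these libraries, and separate PCRs are the right replicates for a treatment applied to PCRs.

Yes, she can conclude that the higher cycle number lowered the diversity measured in these libraries.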